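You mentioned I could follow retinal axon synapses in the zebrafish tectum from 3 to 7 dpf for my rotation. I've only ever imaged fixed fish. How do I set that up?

The usual approach is to label a few retinal ganglion cells, mount the larva in agarose for a short session each day, and release it in between. Check that your animal protocol covers this, since regulation often starts at 5 dpf.

Ask your facility for an isl2b:Gal4 or atoh7:Gal4 line, ideally in the nacre background. At the one-cell stage, inject about 1 nL containing 10 to 25 ng/µL of a UAS plasmid expressing synaptophysin-GFP and a red axon label, plus 25 ng/µL Tol2 mRNA if it has Tol2 arms. Inject 100 to 200 embryos, raise them at 28.5°C, and screen at 3 dpf for isolated arbors. Without nacre, 0.003% PTU from 24 hours blocks pigment, though it can affect eye development.

Anesthetize in 0.016 to 0.02% buffered tricaine and embed in 1 to 1.5% low-melting agarose cooled to about 35°C. Mount dorsal side up for an upright microscope, or with the top of the head against the coverslip for an inverted one. Cover with embryo medium containing tricaine.

A confocal with a 20x to 40x water objective works well. Start with 0.15 to 0.2 µm pixels, 1 µm steps and the lowest power that shows faint puncta. Two-photon at about 920 nm is better for deep arbors. Aim for under 20 minutes, checking that blood flow stays brisk.

Afterward, gently free the fish with fine forceps and give it its own numbered well of fresh medium. Keep a normal light cycle and feed from 5 dpf. Daily stacks show net growth, but following individual puncta needs intervals of around 10 to 20 minutes.

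Practice mounting and releasing spare larvae first, since that's where beginners lose most fish, and start with twice as many as you need.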